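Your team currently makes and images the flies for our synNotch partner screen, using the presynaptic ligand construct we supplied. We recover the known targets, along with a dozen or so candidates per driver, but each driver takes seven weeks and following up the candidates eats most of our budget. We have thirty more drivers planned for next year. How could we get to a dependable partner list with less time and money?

I'd let the connectome supply the partner lists and use synNotch to confirm them. Match each driver to its cell types in FlyWire or neuPrint, and prioritize partners with at least five synapses across datasets.

Before scaling up, pilot two or three finished drivers with no-driver controls. Candidates recurring across unrelated drivers suggest background. Also check your ligand's targeting domain. Neurexin, syntaxin, Dpr10 and DIP-gamma fusions can label non-partners despite convincing presynaptic staining, probably through nonsynaptic contact. Synaptobrevin or syndecan may be cleaner, but evidence is mixed, so test both alongside yours in one olfactory receptor neuron class. Reject any that label other glomeruli's uniglomerular projection neurons above background.

Then combine the chosen ligand, receptor and reporter in one stock, if they aren't already, so each driver needs one cross, and run overlapping batches of six to eight at a fixed age and temperature. Follow up only reproducible, driver-dependent candidates with connectome support, saving functional tests for the few that matter most.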